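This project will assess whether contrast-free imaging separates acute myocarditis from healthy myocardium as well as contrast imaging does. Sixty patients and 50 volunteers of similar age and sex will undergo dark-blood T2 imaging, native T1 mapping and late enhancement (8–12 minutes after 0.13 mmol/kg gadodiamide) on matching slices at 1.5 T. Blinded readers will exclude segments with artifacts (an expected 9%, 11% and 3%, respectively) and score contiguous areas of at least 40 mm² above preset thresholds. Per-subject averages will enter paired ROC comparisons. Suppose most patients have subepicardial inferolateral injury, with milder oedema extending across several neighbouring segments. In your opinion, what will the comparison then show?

I start from what these methods were built on. Late enhancement was developed for infarcts, where a dense lesion stands out against normal myocardium that can be nulled. Does this myocarditis offer that contrast? Mostly it does: the inferolateral injury is focal, and distant myocardium should be relatively spared. The milder surrounding oedema may be missed, but one convincing lesion is enough to distinguish a patient from a volunteer.

Dark-blood T2 also needs a normal reference, along with uniform signal. Spreading oedema can contaminate the reference myocardium, skeletal muscle may itself be inflamed, and the inferolateral wall suffers from motion and distance from the coil. Because mild oedema changes the signal only modestly, I expect these to cost real sensitivity. Native T1 needs no internal reference, provided its threshold suits the scanner and sequence and the contours avoid fat and blood.

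Could unequal exclusions change the ranking? Losing 11% rather than 3% means roughly two segments rather than half of one in a sixteen-segment heart. To matter, those losses would have to repeatedly erase a patient's whole abnormality or selectively remove the difficult cases. With disease spanning several segments and results averaged per subject, that seems unlikely, although the performance will describe interpretable images.

I therefore expect native T1 to separate patients from volunteers about as well as late enhancement, with ROC areas of roughly 0.9 or above, and dark-blood T2 to trail both. T1 should also show a larger abnormal area, extending beyond the enhancing core. That would support contrast-free detection by T1 mapping in this population.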